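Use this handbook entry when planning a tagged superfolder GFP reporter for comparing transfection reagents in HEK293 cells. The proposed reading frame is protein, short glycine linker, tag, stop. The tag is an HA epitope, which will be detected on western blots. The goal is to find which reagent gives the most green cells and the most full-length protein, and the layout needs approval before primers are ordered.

Ending on a tag is a problem when that tag is the self-assembling peptide Y15. Such fluorescent fusions cluster weakly in mammalian cells, so Y15 is moved to the N-terminus or followed by HA. This reporter carries only HA, which has to bind an antibody and has no need to assemble. The ordinary layout is right.

1. Place a Kozak sequence and start codon at the beginning of GFP, so that translation starts efficiently.
2. Remove GFP's own stop codon, then add the linker, HA and a new stop in frame. A leftover stop would give green cells with no HA signal.
3. Sequence the insert and both junctions, because fluorescence will not reveal a frameshift downstream of GFP.
4. Use one plasmid preparation and the same seeding density for every reagent, with replicate wells. This keeps DNA quality and confluence from confusing the comparison.
5. Leave some wells untransfected, since they show both autofluorescence and nonspecific antibody bands.
6. Image all wells at the same time after transfection with identical settings. Count green cells as a fraction of all cells, so that differences in cell number do not distort the result. Diffuse fluorescence is the expected appearance of this soluble reporter.
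7. Load equal amounts of total lysate protein and probe for HA. A band near 30 kDa shows that the reporter is full length and carries its epitope.
8. Normalize unsaturated bands to a total-protein stain, which corrects for uneven loading and transfer.
9. Note cell loss or rounding in each well, because a reagent that damages the culture is a poor choice even when the survivors are bright.

Approve the protein, linker, HA, stop design and order the primers as proposed.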